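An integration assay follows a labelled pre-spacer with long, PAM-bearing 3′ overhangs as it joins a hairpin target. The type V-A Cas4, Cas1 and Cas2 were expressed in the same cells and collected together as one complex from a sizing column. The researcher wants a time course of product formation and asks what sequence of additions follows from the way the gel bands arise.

A product band requires trimming followed by joining, so anything that blocks trimming removes the band. When type V-A proteins are purified separately, Cas1 can impose that block, and Cas4 must therefore get the DNA first.

These proteins were co-expressed and co-purified, a form that supports integration of untrimmed DNA. Both steps can thus proceed in one incubation. Combine the complex, pre-spacer and target in buffer with magnesium and DTT at 30 °C. Quench timed samples with EDTA and proteinase K, and plot product signal divided by total lane signal against time.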